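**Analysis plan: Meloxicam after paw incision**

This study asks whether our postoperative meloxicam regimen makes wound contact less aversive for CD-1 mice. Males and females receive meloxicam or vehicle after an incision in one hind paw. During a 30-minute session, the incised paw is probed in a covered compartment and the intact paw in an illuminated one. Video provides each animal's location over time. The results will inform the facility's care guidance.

An immediate average across sexes could understate meloxicam's benefit by half if one sex never learns avoidance, which similar session totals can conceal. Evidence for such failure is sparse and concerns nerve injury, so we will check our own controls.

Each animal's score will be percent illuminated time in the last five minutes minus the first five. Within each sex, vehicle animals must prefer cover overall and mostly rise, with a mean score whose confidence interval lies above zero. Otherwise, that sex's drug effect will be reported as inconclusive. Treatment comparisons will combine sexes only if both qualify and behave similarly.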